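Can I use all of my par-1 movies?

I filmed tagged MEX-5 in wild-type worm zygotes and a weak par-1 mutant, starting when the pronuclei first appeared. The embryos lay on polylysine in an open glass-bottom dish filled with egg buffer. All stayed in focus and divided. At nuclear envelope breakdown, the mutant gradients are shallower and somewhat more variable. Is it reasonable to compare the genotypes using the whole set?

Yes. Starting young is a concern when a coverslip presses weakly polarizing zygotes against a pad during polarity establishment, which can add variability. With that mount, you would keep only embryos already at pronuclear migration or later when covered. Yours lay in an open dish with nothing squeezing them, so there is no reason to exclude early starters. At nuclear envelope breakdown, subtract the background of untagged embryos from the anterior and posterior means, divide anterior by posterior, and compare the genotypes as planned, reporting both mean and spread.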